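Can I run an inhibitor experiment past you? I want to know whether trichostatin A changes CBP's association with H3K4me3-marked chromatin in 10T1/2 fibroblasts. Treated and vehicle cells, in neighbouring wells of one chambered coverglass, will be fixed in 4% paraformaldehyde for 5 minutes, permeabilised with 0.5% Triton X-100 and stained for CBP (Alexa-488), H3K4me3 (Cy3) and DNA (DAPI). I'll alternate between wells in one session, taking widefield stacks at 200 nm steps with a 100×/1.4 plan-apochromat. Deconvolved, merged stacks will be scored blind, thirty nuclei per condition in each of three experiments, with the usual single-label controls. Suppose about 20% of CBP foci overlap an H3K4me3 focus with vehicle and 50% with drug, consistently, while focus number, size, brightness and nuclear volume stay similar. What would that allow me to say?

A 1.4 NA objective resolves roughly 200–250 nm laterally and 500–700 nm axially, with some improvement from deconvolution. Two foci therefore overlap when they occupy the same small neighbourhood, which can contain many nucleosomes and protein complexes. Chance overlap depends mainly on how many foci there are, how large they are and how much space they share.

The green and red images can also be slightly displaced by the optics, making coincident foci look separate. To create your difference, though, that displacement would have to be consistently larger in the vehicle wells. You are alternating between neighbouring wells on one coverglass, with the same objective and filters in one session, so both conditions share essentially the same offset. It could trim the absolute percentages, but it would not produce a repeatable rise from 20% to 50%.

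You could therefore say that **trichostatin A increases the fraction of CBP foci colocalising with H3K4me3-marked chromatin about 2.5-fold**, or by 30 percentage points, in these cells. Similar focus number, size, brightness and nuclear volume argue against extra overlap from crowding or easier detection. Your single-label controls cover bleed-through, and blind scoring guards against selection bias. Report the paired values from each of the three experiments, using the experiment as the unit of replication.

This is spatial association at the resolution of light microscopy, so it leaves open whether CBP contacts the marked nucleosomes and how deacetylase inhibition brings them together. For the question you asked, the answer would be yes: the drug increases CBP's association with H3K4me3-rich regions.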